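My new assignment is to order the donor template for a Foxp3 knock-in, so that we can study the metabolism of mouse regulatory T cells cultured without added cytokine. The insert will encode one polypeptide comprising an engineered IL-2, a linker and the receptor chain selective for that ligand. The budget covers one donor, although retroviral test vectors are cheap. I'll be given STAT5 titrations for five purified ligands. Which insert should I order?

Those titrations come from adding finished, folded protein to cells that already display the receptor. My insert will make ligand and receptor together as one molecule, which the titrations never test. The order can flip between the two formats. For one orthogonal IL-2 pair in cultured mouse regulatory T cells, the weak ligand's fusion sustains the cells, while the potent one's leaves gene expression near the starved state. The reason is unknown. If I order by potency, we could end up studying the metabolism of starvation.

So the cheap vectors come first. I'll cross weak and potent selective ligands with a common panel of CD25-derived and glycine-serine linkers, each with a reporter. I can't optimize the linker on one ligand and reuse it, because preferences differ between pairs. For a gap near 41 Å between termini, I'll cover 15–26 residues.

Next I'll remove cytokine from unsorted cultures, including receptor-only, starved and fed controls. I'll read phospho-STAT5 15–18 hours after transduction and on day three, remembering that even a poorly supportive fusion can be positive on day three.

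What matters most is whether carriers gain on the untransduced cells beside them. I'll take their share of the culture on the fifth day of withdrawal and divide by their share on the first. Bcl-2 staining and dye dilution will confirm support in the leaders.

I also need phospho-STAT5 from the reporter-negative cells. Some fusions stimulate them, so an unchanged share could mean shared support or no support. Where nothing signals, I'll look for the fusion protein itself instead of trusting the reporter.

Finally, I'll verify that cells with the favored fusion still respond to native cytokines. The planned Foxp3 knock-in is a workable lineage restriction in mouse culture. I'll hold the order until then, and buy the insert that best enriches its carriers while leaving bystanders inactive.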